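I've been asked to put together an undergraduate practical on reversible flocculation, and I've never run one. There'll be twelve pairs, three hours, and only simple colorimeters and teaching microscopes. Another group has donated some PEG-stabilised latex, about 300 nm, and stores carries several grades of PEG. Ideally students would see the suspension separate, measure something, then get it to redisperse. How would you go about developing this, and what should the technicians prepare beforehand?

I'd build it around depletion flocculation: students add free PEG, find the concentration at which the latex separates, then reverse it by dilution. The main development job is getting visible separation within an hour, since polystyrene is only slightly denser than water.

Start with PEG 8,000, which can give rapid bulk separation, whereas long chains can take days to build clusters that may never settle. Expect to need roughly 8 to 10% w/v, probably because small coils penetrate the PEG coating and attract only at short range. The threshold depends on your latex, so try 0, 4, 6, 8, 10, 12.5 and 15% with about 1% latex in 0.1 M sodium chloride, which screens residual charge. Work near 20 °C. Check that the salt-only tube stays dispersed, and that flocs still redisperse after an hour. If nothing happens, raise the PEG or try 20,000 or 35,000 at 0.5, 1, 2, 4 and 6%. Keep 100,000 at 0.1 to 1% for showing clusters under the microscope, prepared days ahead. If a gel forms and won't settle, reduce the latex or PEG. Then choose six concentrations spanning the threshold and rehearse with the class equipment.

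On the day, allow 30 minutes for briefing and mixing 2 mL samples in narrow tubes, then an hour for settling while students examine spare drops at 400 times magnification. They won't resolve single particles properly, but flocs will be obvious. They then sample each tube at a fixed depth, dilute equally into the colorimeter's range, and plot absorbance against PEG concentration. Finally, they shake a separated sample and split it, diluting half fivefold with salt solution and half with the same PEG and salt mixture. Only the first should stay dispersed, which shows that shaking alone isn't responsible.

For each pair, technicians should prepare 8 mL of 2% latex, 15 mL of 30% w/v PEG 8,000 and 100 mL of salt solution, all in 0.1 M sodium chloride, plus tubes, pipettes, cuvettes and slides. That needs about 2 g of latex solids before trials and spares, so check the donation first. Dissolve the PEG a day or two ahead and establish the colorimeter dilution.

Have them set up one series the night before as well, so that anyone whose tubes settle slowly still gets data.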